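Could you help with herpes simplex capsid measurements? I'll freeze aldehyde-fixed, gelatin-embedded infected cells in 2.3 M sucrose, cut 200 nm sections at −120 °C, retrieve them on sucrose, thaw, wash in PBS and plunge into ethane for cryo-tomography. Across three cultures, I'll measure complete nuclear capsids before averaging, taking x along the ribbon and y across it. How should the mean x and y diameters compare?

Knife compression is the obvious worry, since cryosections can shorten by roughly a third along the cutting direction. If you imaged them still frozen, you might well find x smaller than y. Yours, though, thaw on a sucrose drop, where the fixed material relaxes and surface tension spreads the section. Capsids are resilient shells and should largely regain their shape before refreezing.

Sucrose retrieval can also overstretch sections, but the softer nucleoplasm and gelatin should give way long before the capsids do. Aldehyde fixation and concentrated sucrose might cause slight shrinkage, with no preference for x or y. The capsid is porous, so washing out sucrose with PBS produces little lasting osmotic stress, and any flattening during blotting acts mainly along z.

I expect the mean x and y diameters to be essentially equal, at roughly 120 to 125 nm, with a ratio within a few percent of one. Measure at each capsid's equator and record the ribbon direction relative to the tilt axis, so that directional blurring from the missing wedge isn't mistaken for a little residual compression.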